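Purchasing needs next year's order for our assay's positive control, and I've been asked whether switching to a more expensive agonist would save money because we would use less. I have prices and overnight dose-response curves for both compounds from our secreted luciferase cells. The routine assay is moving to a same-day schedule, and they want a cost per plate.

My costing rests on an overnight potency advantage that may shrink sharply by a same-day read. If the expensive agonist acts slowly, much of its advantage arrives late, and I could badly underorder.

First I'll titrate both fully at 8, 16 and 24 hours, plus our planned reading time, and compute EC50(current)/EC50(replacement) for each. I'll also follow an upstream phosphorylation marker at their respective overnight EC80s to see whether one lags. Then I'll price the concentrations needed on the new schedule. No borrowed correction factor can supply those.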